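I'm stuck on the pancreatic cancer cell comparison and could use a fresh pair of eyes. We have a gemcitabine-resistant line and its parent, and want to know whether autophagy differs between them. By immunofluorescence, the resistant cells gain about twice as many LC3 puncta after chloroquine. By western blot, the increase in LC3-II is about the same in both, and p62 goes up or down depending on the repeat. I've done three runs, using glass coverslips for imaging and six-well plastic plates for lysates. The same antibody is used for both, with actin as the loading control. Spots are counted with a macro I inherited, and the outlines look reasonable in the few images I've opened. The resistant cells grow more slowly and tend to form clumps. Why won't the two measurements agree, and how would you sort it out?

My best bet is that the imaging exaggerates the difference. Clumped cells are easily segmented as one, inflating puncta per cell, and a fixed threshold behaves differently in thicker cells. Start with your existing images: count about 30 cells per line and condition by hand, blinded, and compare with the macro, checking clumps and isolated cells separately. Normalise to cell area too, since bigger cells hold more puncta.

Next, the blot may be compressing a real difference. Run a twofold lysate dilution series to check linearity, and normalise to total protein, as actin saturates easily and may differ between lines.

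Third, the cultures aren't equivalent, because substrate and density both affect autophagy. Put coverslips in the wells you lyse, and adjust seeding so both lines reach about 70% confluence. Keep gemcitabine withdrawal consistent and feed both the evening before.

For the next three repeats, treat for two to four hours with 100 nM bafilomycin, since chloroquine swells vesicles and can drive LC3 lipidation independently of autophagy. Compare treated minus untreated values in both assays. Lyse in SDS buffer to recover aggregated p62, but give it little weight, as its transcription also changes.

If the disagreement survives, check whether the extra puncta need autophagy, since longer inhibitor exposures may add spots that don't. Run a drug and vehicle time course in both lines alongside matched autophagy-null cells, such as FIP200 knockouts. Choose one time when both lines gain puncta but the knockouts don't yet respond, even if inhibition is incomplete. A difference that remains may be real, with similar amounts of LC3-II spread across more vesicles. A tandem mCherry-GFP-LC3 reporter read by flow cytometry would compare flux without spot counting.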